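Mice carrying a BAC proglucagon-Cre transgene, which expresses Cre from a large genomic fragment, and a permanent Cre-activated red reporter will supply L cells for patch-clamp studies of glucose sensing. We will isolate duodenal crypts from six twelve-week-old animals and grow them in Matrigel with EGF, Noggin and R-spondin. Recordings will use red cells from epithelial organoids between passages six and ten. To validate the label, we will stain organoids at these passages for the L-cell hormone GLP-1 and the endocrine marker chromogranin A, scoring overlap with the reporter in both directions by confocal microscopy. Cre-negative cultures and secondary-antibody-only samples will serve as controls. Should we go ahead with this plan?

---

A permanent reporter records that a cell or its ancestor once expressed Cre, so we need to consider whether red will still mean L cell after six to ten passages. The L cells that arrive with the crypts do not divide and will be shed or diluted away early. Red cells at recording must therefore have arisen from stem cells in culture. If Cre had fired in a stem cell, all its descendants would be red, and passaging could expand that clone. But this would produce red patches or whole organoids largely lacking GLP-1 and chromogranin A, which our staining at the same passages would plainly reveal.

Other cells could come along with the crypts, and a BAC transgene can be active outside its intended cell type. However, blood cells, nerves and stroma are not maintained through repeated passaging in this epithelial medium, and the proglucagon-expressing cells of the pancreas and brainstem never enter the culture.

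We might instead lose the cells we want. L cells are sparse in the duodenum, and organoids retain their regional identity. Still, EGF, Noggin and R-spondin allow mouse organoids to keep generating endocrine cells, and patching needs only individual cells picked by eye. Scarcity or incomplete recombination would cost us searching time without making a red cell any less real, and scoring the GLP-1-positive cells that lack red will measure what we miss.

As endocrine cells mature, they can also shift their hormone output, so a cell could stay red after its GLP-1 fades. Chromogranin A alone would overlook that, but the fraction of red cells containing GLP-1 measures it directly, and that fraction is what matters when we choose a cell to patch. Cre-negative cultures cover reporter leak and autofluorescence, while secondary-only samples cover stray secondary binding.

The validation already tests the plausible failures in the very cultures we will record from, so I am confident we should proceed as planned.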